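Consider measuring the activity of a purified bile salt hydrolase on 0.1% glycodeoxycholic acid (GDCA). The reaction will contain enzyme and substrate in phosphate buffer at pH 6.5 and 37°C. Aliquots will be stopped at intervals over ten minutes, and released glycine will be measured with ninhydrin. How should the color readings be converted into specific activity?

Each molecule of GDCA hydrolyzed releases one molecule of glycine. Ninhydrin color increases with glycine, so standards treated like the samples convert absorbance to concentration. Subtract a blank containing substrate and inactivated enzyme, and correct for dilution during stopping and color development.

This reasoning requires aliquots that represent the whole reaction. That can be a concern in cultures grown for hours in Gifu anaerobic medium, which, anecdotally, turns solid with 0.1% GDCA. There you would check flow in a pilot and start a time course at 0.05%. Here the reaction takes place in phosphate buffer, with none of that broth present, so that concern gives no reason to change the substrate concentration.

Plot glycine concentration against time and fit the initial straight portion. A slope in millimolar per minute, multiplied by reaction volume in milliliters, gives micromoles per minute. Dividing by milligrams of enzyme in the reaction gives specific activity. Clarify stopped samples before color development as usual, and dilute the enzyme if the plot bends early. Keep GDCA at 0.1% and calculate activity from the initial slope.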